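At 334 nanometres, you can watch S-nitrosoglutathione disappear. Give this nitric oxide donor cysteine and enough selenite, and its absorbance collapses within minutes. Then the trace climbs again, because later products absorb there too. Take only a late reading, and you'll think that much of the donor remains. A wavelength doesn't belong to one substance just because we chose it for that substance.

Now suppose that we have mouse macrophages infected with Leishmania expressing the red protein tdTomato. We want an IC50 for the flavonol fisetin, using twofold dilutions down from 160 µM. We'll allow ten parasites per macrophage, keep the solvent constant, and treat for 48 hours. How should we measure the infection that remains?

Once again we're following a disappearance while introducing something optically active. If the newcomer registers in our channel, it fills in for what has gone. The parasites are our vanishing donor, and fisetin, which fluoresces, stands in for the products. So a plate reader would overstate survival, and might erase the dose response altogether. The chemist can read early, before the products build up. We can't, because our compound is there from the start.

You may object that flavonols glow green. Mostly they do, but here is a fact you have to know: at tens of micromolar, their aglycones can obscure tdTomato in macrophages, even after washing and blank subtraction. Probably the cells hold on to them.

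So we set up chamber slides, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture. Multiply the percentage infected by the mean number per infected cell, and fit the IC50 to that index. Use fluorescence only at doses where washed, treated, uninfected cells show no extra light.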